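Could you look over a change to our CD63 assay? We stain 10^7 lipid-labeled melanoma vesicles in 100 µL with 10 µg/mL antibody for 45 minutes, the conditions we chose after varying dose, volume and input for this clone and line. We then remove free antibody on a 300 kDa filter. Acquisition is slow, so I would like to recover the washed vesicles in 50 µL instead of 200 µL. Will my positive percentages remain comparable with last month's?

Run a short dilution series of the concentrated, washed sample, and if it behaves, make the change. Event counts should fall in proportion to dilution, the positive percentage should stay level, and aborted events should remain below 5%. This confirms that the cytometer still sees vesicles one at a time. If it does not, dilute until it does.

Smaller volumes cause a labeling problem when they apply to the antibody incubation. Putting the same number of vesicles into a quarter of the staining volume can lose roughly three quarters of the CD63 positives, even with apparently ample antibody. Your reduction comes after binding and washing. The vesicles still meet the antibody in the 100 µL reaction you already validated, so you have no reason to repeat that optimization or use more antibody.

Carry on triggering on the lipid dye and gating against your isotype, recovered in the same 50 µL. Rinse the filter thoroughly with that volume, and include your normal detergent and antibody-only controls. You can then compare the percentages directly with last month's.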